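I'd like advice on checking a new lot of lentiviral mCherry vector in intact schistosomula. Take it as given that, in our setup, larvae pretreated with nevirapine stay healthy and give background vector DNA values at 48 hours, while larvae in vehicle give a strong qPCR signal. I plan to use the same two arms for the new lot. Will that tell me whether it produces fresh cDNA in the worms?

Vector DNA signal comes from reverse transcription of the vector's RNA, plus any DNA carried in with the inoculum. Nevirapine distinguishes new synthesis by blocking it. In intact *S. mansoni* schistosomula given high-dose pseudotyped NL4-3, that comparison can mislead, because the signal stays up with drug even though untreated larvae show integration. In your healthy larvae, though, nevirapine takes the signal to background and vehicle does not. Your control works.

Divide one larval batch among replicate nevirapine, vehicle and no-vector wells. Keep your established drug concentration, pretreatment and vector dose, and match the solvent throughout. Include the current lot as a positive control. At 48 hours, confirm viability, wash the larvae and extract DNA. Measure vector copies, normalize to a single-copy worm gene, and compare each arm with the no-vector background.

This addresses reverse transcription, which is what you asked about. Go ahead as planned, and pass the new lot when it gives a strong vehicle signal that nevirapine reduces to background.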